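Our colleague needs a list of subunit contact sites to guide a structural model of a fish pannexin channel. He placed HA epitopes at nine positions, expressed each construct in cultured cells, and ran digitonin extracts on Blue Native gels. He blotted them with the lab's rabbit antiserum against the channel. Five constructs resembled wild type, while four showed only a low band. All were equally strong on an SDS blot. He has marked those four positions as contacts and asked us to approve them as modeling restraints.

Most people would begin as he did, by turning each lost band into a broken contact. However, the blot records where antibody binds. An insertion can spoil the serum's dominant epitopes while adjacent subunits cover the rest, leaving the whole channel invisible and a smaller form clear. A scarce complex can also go unseen. The SDS blot excludes neither possibility, so his restraints could force contacts at sites that tolerate insertion.

Before approving them, we ask for the following work, especially steps 2 and 4.

1. Establish membrane delivery by fractionation and protease accessibility, with a protected protein to show that the membranes stayed intact. Verify that digitonin solubilizes each construct.
2. Divide each extract between two native blots, one for the antiserum and one for anti-HA. Include untagged wild type, cells lacking the channel, and a working construct tagged elsewhere.
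3. Titrate both antibodies on native material and take several exposures. The dilution used for SDS blots may be far too weak.
4. Test activity, since anti-HA can miss the complex too. In planar bilayers, record at least 100 insertion events over three or more membranes and look for the wild-type conductance class, using channel-free cells to control for crude fractions. Add cellular dye uptake, ideally at native expression.
5. If the results disagree, try a second SDS dimension before probing, or mass spectrometry of gel slices. These are reasonable but unproven checks here, so run wild type alongside.

A specific full-size band with either probe shows that some channel assembles, although its intensity cannot say how much. Activity without that band suggests a hidden, rare or detergent-sensitive complex, or an active smaller form. Neither outcome justifies a restraint.

He should retain a position only if both probes show solely smaller forms and function changes to match. Even those restraints should be loose, because an insertion can disturb an interface from a distance.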